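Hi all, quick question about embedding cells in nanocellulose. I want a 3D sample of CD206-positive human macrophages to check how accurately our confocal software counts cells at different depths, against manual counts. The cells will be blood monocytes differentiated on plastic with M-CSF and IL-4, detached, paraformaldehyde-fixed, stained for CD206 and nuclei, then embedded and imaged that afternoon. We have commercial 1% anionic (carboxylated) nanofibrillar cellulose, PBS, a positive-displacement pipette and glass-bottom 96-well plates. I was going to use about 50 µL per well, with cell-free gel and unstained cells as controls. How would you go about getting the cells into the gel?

The cells will be fixed and stained before they meet the gel, so viability, nutrients and loss of the CD206 phenotype in cellulose don't come into it. What I need is single cells spread through the depth and staying put for an afternoon. Nanofibrillar cellulose suits that, since it thins under pipetting and recovers at rest without a crosslinker.

If software and manual counts agreed at every depth, could that mislead me? Both might miss dim, deep cells, because the fibrils scatter light. But the comparison is between two ways of counting, and the manual counts will themselves show any falloff with depth. Agreement would also be uninformative if everything had sunk to the glass, but a lightly diluted gel should hold cells, and settling would be obvious in the first stack.

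If the counts disagreed, I would wonder about fluorescent gel or bubbles being scored as cells. The cell-free gel covers that, the unstained cells cover macrophage autofluorescence, and washing after staining leaves little dye for the anionic fibrils to bind. Clumps could also cause disagreement, though they would be plainly visible. Salt can make carboxylated fibrils aggregate, which favours adding only a little PBS and mixing evenly.

Fifty microlitres in a standard well stands about 1.5 mm deep, so the optics will limit the depth before the sample does. A million cells per mL gives about 70 in a stack 600 µm square and 200 µm deep, which is comfortable to count by hand.

I would simply mix them in. Resuspend the washed, stained cells thoroughly in PBS at ten million per mL, and add one volume to nine volumes of gel, giving 0.9% cellulose. Stir with the tip, then pipette slowly up and down with the positive-displacement pipette until uniform, keeping the tip submerged to avoid air. Dispense 50 µL onto the glass, preparing the controls at the same dilution. Let the plate rest covered in the dark for about half an hour, then image as planned.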